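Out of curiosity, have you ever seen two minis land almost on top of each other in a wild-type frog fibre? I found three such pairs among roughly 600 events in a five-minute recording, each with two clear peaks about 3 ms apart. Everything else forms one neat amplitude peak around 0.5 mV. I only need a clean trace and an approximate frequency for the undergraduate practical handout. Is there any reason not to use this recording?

There's no reason not to use it. I haven't sat at a rig myself, but near-coincident minis are well known in frog muscle, and yours are just what random release predicts. With 600 events in 300 seconds, the rate is about 2 per second, so the chance of another following within 3 ms is about 0.6%. That gives three or four pairs per recording, and you found three.

For the handout:

1. Quote the frequency as about 2 per second and the amplitude as about 0.5 mV. Counting each pair as two events is correct, but makes no practical difference.
2. Show three to five seconds of steady baseline with several single events, plus one expanded mini, with scale bars.
3. Consider including a pair as an inset and asking students how many they would expect by chance. It makes a nice demonstration that quanta are released independently.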